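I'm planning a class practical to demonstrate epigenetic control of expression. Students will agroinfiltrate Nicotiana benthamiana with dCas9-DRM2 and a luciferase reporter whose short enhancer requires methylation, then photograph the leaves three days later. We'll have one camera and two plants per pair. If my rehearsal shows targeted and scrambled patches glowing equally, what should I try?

Your demonstration depends on providing something the tissue may provide already, and topping up a full supply does little. Snail ganglia make their own nitric oxide, so their neurons scarcely answer an added dose until that production is blocked.

Equal glow would suggest that the leaf has probably methylated your enhancer for you. Students would wrongly learn that the mark is irrelevant.

Turn the practical around, because removal can show the dependence that addition hides. Target dCas9-TET1 to the enhancer, with scrambled-guide, dead-TET1 and dCas9-only controls. Rehearse central and terminal guides separately, looking for one that dims the patch only with active TET1. If the leaf seems saturated and you still want to show methylation being added, try dCas9-MQ1(Q147L) in baker's yeast, which starts with none.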